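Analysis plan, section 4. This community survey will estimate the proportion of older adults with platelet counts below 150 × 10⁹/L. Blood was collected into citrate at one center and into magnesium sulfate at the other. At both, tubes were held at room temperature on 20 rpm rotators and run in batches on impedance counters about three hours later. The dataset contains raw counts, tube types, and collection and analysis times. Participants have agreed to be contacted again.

Applying the cutoff directly would overstate prevalence, because rotation clumps platelets in both anticoagulants. By impedance, expect three hours to remove about a third in citrate and a quarter in magnesium sulfate. A general allowance of 10–20% is insufficient.

1. We will verify each tube's handling and multiply only citrate counts by 1.1.
2. For three-hour samples, we will estimate fresh counts as count / (1 − fractional loss). A magnesium sulfate result of 126 thus suggests 126 / 0.75, or about 170.
3. Measured counts and approximate estimates will be tabulated separately, since individual losses vary widely.
4. Participants with low measured counts will be recalled. Prevalence will rest on promptly counted fresh samples, in EDTA unless it causes clumping.

The assumed losses are not established for our counters. We will therefore count paired rotated and stationary tubes in duplicate at baseline, 15 minutes and hourly. Changes, calculated as 100 × (later − baseline) / baseline, will be summarized with confidence intervals at each time point, because a straight line would miss citrate's steep early fall.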